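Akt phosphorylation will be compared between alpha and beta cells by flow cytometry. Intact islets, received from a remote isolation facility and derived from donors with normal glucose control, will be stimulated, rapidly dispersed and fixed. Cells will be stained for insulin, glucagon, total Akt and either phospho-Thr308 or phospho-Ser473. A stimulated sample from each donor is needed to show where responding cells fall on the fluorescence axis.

The reference sample will receive 100 ng/mL IGF-1 plus MSDC-0160, piloted at 10, 20 and 50 µM, for 90 minutes before dispersal. Transported human islets are often hormone-resistant, partly through ongoing mTOR/S6K1 feedback, so ligand-only histograms may overlap unstimulated ones. MSDC-0160 weakens that feedback and can recover both phosphorylations.

Within each cell type, median phospho-signal will be divided by total Akt signal and compared with vehicle and single-agent samples. Because reports conflict, we will verify the benefit locally and omit the sensitizer if IGF-1 consistently shifts both signals unaided.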